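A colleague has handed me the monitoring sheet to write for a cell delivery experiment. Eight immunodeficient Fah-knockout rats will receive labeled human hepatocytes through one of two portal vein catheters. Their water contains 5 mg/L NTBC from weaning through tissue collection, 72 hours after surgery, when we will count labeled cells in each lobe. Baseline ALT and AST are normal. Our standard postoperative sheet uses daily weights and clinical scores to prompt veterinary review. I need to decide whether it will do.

I'll use the standard sheet, with daily weights, clinical scores and our approved humane endpoints.

The time to distrust weight in this strain is when NTBC is lowered or withdrawn to give a graft its growth advantage. Liver injury can then become lethal before much weight is lost, so rescue has to follow a calibrated calendar, such as 7 days at 0.2 mg/L and 4 days at 5 mg/L. These animals stay on the full protective dose right up to collection. They have no injury phase, and I have no rescue to time. We only want to know where the cells lodge, so there is no reason to introduce cycling.

Here the weights serve their ordinary purpose of flagging poor eating, dehydration or a difficult recovery. I'll record a preoperative weight, give the prescribed analgesia, and check wounds, posture and activity at the usual intervals. I'll also confirm that each rat is drinking its medicated water. Any animal that crosses the normal thresholds goes to the veterinarian, and collection proceeds at 72 hours.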